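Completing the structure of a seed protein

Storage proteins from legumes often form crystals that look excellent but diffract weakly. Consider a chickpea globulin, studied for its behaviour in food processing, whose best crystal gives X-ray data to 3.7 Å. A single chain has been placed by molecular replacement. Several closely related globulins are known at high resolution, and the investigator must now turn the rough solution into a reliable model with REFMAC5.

Sparse data need outside information, but not every addition helps. Riding hydrogens supply contacts without extra parameters and nevertheless tend to worsen R free by around half a percentage point in this resolution range. The default should therefore be MAKE HYDROGEN NO. X-ray weighting should stay automatic, as resolution is a poor guide to a fixed value.

Useful information comes from homologues with at least 75% identity and coverage, converted into restraints by ProSMART. A first run of 40 cycles draws the model towards them, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2, without jelly-body restraints. A second run of 20 cycles replaces them with jelly-body restraints at sigma 0.01, allowing the data to correct the result. Applying both kinds at once is less often the best choice.

R free commonly drops by two or three points, and Ramachandran statistics should improve. The advice on hydrogens rests on single-chain structures and one program version, so it should be confirmed elsewhere by refining with and without them.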